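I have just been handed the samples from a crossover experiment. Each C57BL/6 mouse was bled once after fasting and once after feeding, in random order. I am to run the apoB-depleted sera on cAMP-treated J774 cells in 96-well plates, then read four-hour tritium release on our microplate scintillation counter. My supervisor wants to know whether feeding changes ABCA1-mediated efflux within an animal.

Only about a tenth of the efflux to mouse serum is likely to depend on ABCA1. If I see totals of 10-12%, I should picture 1 percentage point, perhaps anywhere from 0 to 2. My instincts from human serum would put it severalfold higher. Using each mouse as its own control does not fix this, because a shift in its total could come entirely from other routes.

So each bleed needs at least three wells with cAMP and three without, and I will keep each animal on one plate. I will compute 100 × medium counts / (medium + cell counts), correct each condition with its serum-free blank, and subtract untreated from treated, keeping negatives. Fed minus fasted then gives me one value per mouse.

That second subtraction adds noise. If wells scatter by 0.5 points, each bleed's standard error is sqrt(0.25/3 + 0.25/3), or about 0.4, and the change carries about 0.6. I may well need extra wells. Since the expected range is thinly supported, I will run a pilot plate first, with lipid-free apoA-I to verify induction.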